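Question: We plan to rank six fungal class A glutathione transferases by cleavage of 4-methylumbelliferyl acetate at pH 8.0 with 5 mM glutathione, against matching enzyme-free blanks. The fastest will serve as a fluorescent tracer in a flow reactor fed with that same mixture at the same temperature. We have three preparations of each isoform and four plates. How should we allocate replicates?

Model answer: Different enzymes are being compared under one condition, which can underrate those that work best elsewhere. Indeed, these isoforms can cleave the ester slowly without glutathione, and adding it accelerates some while making others undetectable. A search for ligand-binding reporters would need both conditions scored, with the glutathione-free reaction used for binding.

That bias misleads only if the enzymes could be used under conditions other than those tested. Here the reactor supplies the screening mixture, so an isoform suppressed on the plate would also be a poor tracer.

Spend all four plates on the planned condition. Include every preparation and the blanks on each, and randomise their positions. Average the blank-corrected initial slopes within each preparation, then rank the isoforms using three independent values apiece.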